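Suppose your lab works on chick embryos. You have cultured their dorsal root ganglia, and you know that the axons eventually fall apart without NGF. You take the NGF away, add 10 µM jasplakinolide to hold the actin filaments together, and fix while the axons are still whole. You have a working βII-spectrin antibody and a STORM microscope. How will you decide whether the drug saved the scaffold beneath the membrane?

You need to ask two questions. How much of the axon has spectrin, and how well ordered is it? Think of a fence, whose posts can be unevenly spaced or missing altogether. In mouse sensory axons, early NGF withdrawal spoils the spacing but leaves coverage alone. Jasplakinolide at this dose keeps most of the fence regular, yet some sections vanish. Look only at the standing sections and you overrate the drug. Average in the missing ones and you call absence disorder.

That knowledge comes from one culture system and one dose, and the mechanism is unknown, so test it in chick. Set up drug and vehicle, each with and without NGF, for equal times. The fed, drug-treated dish reveals what the compound does by itself.

Next, co-stain βIII-tubulin and pick thin, unbundled axons in that channel, keeping them whatever their spectrin looks like. Go distal, because there are hints that proximal axons are poorly periodic even in health. In mouse, that means diameters under 700 nm, from about 3 mm out to 40 µm short of the tip. Establish your own zone in healthy chick cultures.

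Now take widefield images. Binarize both channels, thin tubulin to unbroken centerlines, align the channels, and discard spectrin outside axons. Divide spectrin-positive centerline length by total centerline length to get occupancy. Use one threshold based on background, then shift it to see whether the groups keep their order.

Then do STORM. Bin positions along the axon every 10 nm, autocorrelate neighboring 1,900 nm pieces, and average within each axon. Your amplitude is the peak around 190 nm minus the trough around 95 nm. Say whether you counted empty pieces, and try it both ways.

Finally, show both numbers. Low amplitude with normal occupancy means disassembly in place. Normal amplitude with low occupancy means preservation with patchy loss, provided tubulin runs through each gap in focus. Once proteolysis and fragmentation begin, these readings no longer apply.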